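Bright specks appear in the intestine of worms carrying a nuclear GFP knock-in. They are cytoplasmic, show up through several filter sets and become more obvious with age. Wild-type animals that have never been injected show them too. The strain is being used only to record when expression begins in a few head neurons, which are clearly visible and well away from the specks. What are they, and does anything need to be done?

They are almost certainly gut granules, the normal lysosome-related organelles of the intestine. Their autofluorescence shows through several filter sets and increases with age, and finding them in uninjected wild types confirms that they have nothing to do with your knock-in.

Nothing needs fixing, so carry on scoring the head neurons. Image a stage-matched wild type at the same settings to set your threshold for onset, and keep the gut out of frame or fix the display range so that autoscaling doesn't hide the first faint nuclei.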